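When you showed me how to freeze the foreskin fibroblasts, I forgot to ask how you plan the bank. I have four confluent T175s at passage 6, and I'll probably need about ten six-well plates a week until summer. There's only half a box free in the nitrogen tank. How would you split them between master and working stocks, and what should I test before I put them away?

I'd freeze three flasks now as 12 master vials and expand the fourth into 24 working vials. That fits in half a box, and you'll only need about one vial a month.

1. Take a mycoplasma PCR sample from each flask first, using medium that has been on the cells for three days, ideally after a passage or two without antibiotics. Check for bacteria, fungi and, if you grow any nearby, stray parasites. STR profiling is worthwhile if the source is uncertain.

2. Freeze the passage 6 masters at four vials per flask, usually 1 to 1.5 million cells each. Use 1 mL of your freezing medium with 10% DMSO, cool at 1 °C per minute and move them to nitrogen the next day. They needn't wait for the PCR, provided you keep them quarantined until it's clear.

3. Split the fourth flask into six T175s. Freeze these at passage 7, again at four vials per flask, just as they reach confluence.

4. After a week, thaw one vial from each bank. Look for viability above about 80%, good attachment overnight and normal spindle shapes. Repeat the mycoplasma test after two weeks without antibiotics, and try the working cells in your usual assay.

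5. For routine supply, thaw a working vial into one T175 and expand it to two. Each week, use one flask to seed your ten plates, which is roughly a 1:3 split by area, and split the other 1:2 to replace them.

6. Retire each culture around passage 15, or sooner if the cells become broad, flat and slow. Thaw its replacement three weeks ahead so there's no gap in plates.

When you're down to five working vials, make another batch from one master. Keep a flask growing until the test thaws pass, and ask another lab to hold two masters in case your tank fails.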